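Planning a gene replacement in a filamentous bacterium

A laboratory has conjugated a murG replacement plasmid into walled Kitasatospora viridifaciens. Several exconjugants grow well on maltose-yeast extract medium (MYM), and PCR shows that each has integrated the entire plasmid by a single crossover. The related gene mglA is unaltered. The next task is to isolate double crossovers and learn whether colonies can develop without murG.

These single crossovers still carry murG, so the decisive loss lies ahead. Continuing on MYM may yield no deletions, falsely suggesting essentiality, even though MglA supports established mutants there. Switch now to L-phase medium (LPMA), with its 20% sucrose, and stay on it while restreaking and screening for marker-resistant, backbone-sensitive colonies. Once sensitive PCR shows no intact murG, return them promptly to MYM to assess development. Why LPMA helps is unresolved and the evidence is qualitative, so screen a parallel set on MYM to check the effect.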